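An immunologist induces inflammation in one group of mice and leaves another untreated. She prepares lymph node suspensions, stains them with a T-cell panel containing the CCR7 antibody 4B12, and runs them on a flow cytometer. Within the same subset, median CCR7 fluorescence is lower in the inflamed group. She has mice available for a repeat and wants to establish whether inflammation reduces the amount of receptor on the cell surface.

An antibody reports only the receptors it can bind, and CCR7 carrying chemokine, especially CCL19, can be poorly recognized by 4B12.

**Question 1. Why would simply repeating the stain leave her question open?**

Inflammation can change how much chemokine a node contains. Cells from ligand-rich nodes may stain weakly despite having a full set of surface receptors. This could account for her whole difference, and a repeat would reproduce the bias. Resting the cells warm would not settle it, because ligand release and receptor recycling would occur together.

**Question 2. What should she do at the bench?**

She should stain each mouse's cells with and without stripping off ligand. Because the evidence is limited and laboratories disagree, she first checks that CCL19 added on ice dims control cells. On those cells she tests ice-cold 0.2 M acetic acid containing 0.5 M NaCl for about 15–60 seconds. She picks the briefest treatment that recovers staining and leaves viability, lineage markers and the CCR7 signal of unloaded cells intact.

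She then divides every fresh, cold suspension, including those from untreated mice, into acid and mock aliquots. Straight after exposure, she adds excess cold buffered medium and washes twice. All aliquots receive the same stain and viability dye, in the cold if signal allows, and each has a fluorescence-minus-one control.

**Question 3. How should she interpret the outcome?**

Within matched subsets, she subtracts background from the median to obtain S. The quantity 1 − S(mock)/S(acid) roughly indexes each mouse's masked fraction. She presents both signals and tests whether washing alters the group difference.

If inflamed samples climb to the washed control level, occupancy is the likely explanation, which she can confirm by measuring ligand or removing its source. If controls sink instead, she should suspect acid injury. A leftover difference calls for permeabilized staining and mRNA analysis, since internalization and reduced synthesis can accompany masking.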